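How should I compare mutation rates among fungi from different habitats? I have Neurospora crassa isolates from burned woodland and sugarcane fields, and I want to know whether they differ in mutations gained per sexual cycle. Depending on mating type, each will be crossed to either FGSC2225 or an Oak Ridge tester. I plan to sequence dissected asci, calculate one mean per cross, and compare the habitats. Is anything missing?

You need a rate for each parental genome. FGSC2225 (Mauriceville) carries a mutant rid gene and performs little repeat-induced point mutation (RIP), the process behind most of these mutations. RIP precedes nuclear fusion, and a proficient mate does not repair this shortfall. Two equally active isolates could thus appear to differ twofold purely because of their testers.

Begin by sequencing rid in every isolate and tester, and confirm unknown activity with pilot crosses. Use proven proficient testers where possible. If you later add a duplication as a reporter, it must also sit in a proficient parent.

For the main experiment, sequence both parents and one spore from each of the four sister pairs per ascus. Score a mutation segregating 2:2 as one event, and identify its source from the polymorphisms on either side. Keep the rare 3:1 events in their own table.

Align the genome to itself, calling matches of at least 100 bp and more than 65% identity duplicates. Treat their 400 bp flanks as a second class and everything else as a third. Simulate mutations in each class to measure recovery, then calculate:

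Parental rate = sum over classes of (that parent's count / fraction recovered) / number of asci.

Now classify each genome. With working RIP, roughly nine in ten mutations fall in duplicates, and roughly nine in ten of those are C-to-T or G-to-A, largely in clusters on one strand. A sparse scattering points to deficiency.

Compare habitats using the proficient isolates' own rates, and report deficient isolates separately for each habitat. Never average a deficient genome into a typical rate. If coding changes interest you, tally them directly, as proportional scaling gives about ten times too many.

Use several crosses, since proficient strains vary considerably. Evidence on rescue is thin, and other rid alleles might behave differently, so check any suspect isolate against a proven partner.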